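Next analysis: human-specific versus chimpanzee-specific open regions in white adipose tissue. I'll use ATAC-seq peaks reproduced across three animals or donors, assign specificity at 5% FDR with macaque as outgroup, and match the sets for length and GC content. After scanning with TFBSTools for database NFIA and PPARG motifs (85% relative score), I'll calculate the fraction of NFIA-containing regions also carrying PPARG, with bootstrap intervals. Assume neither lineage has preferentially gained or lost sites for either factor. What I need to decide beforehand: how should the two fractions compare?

The two fractions should be about equal. I expect a human-minus-chimpanzee difference near zero, or a ratio near one, with a bootstrap interval that will usually include that value.

The chance that an NFIA-containing region also carries a PPARG match depends mainly on its length, its composition, the scoring threshold and any real tendency of the sites to occur together. Length and GC content are matched, the matrices and threshold are the same, and both sets come from the same tissue in very closely related species. With no preferential gain or loss of either site, nothing should systematically push one fraction above the other.

One thought is that PPARG matches can be common at an 85% relative score, so many will fall beside NFIA by chance, as they would in open chromatin from any tissue. Could that change the comparison? It would have to add more matches to one set than the other, and matched sequences scanned identically should have essentially the same background. Chance hits will raise both fractions together, leaving the expected difference at zero. They would matter if I were treating a high fraction as evidence of an adipose-specific partnership, but I am only comparing lineages, so the prediction stands.

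The absolute value cannot be predicted from this design alone, since it depends on the particular matrices and region widths. Precision will depend on how many regions contain NFIA. As a rough illustration, with 300 such regions per set and fractions near 50%, the 95% interval on the difference would be about eight percentage points either way, so a gap of a few points would be unremarkable.

I will record the prediction as no difference between lineages, run the scan as planned, and report both fractions with their denominators and the bootstrap interval for their difference.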